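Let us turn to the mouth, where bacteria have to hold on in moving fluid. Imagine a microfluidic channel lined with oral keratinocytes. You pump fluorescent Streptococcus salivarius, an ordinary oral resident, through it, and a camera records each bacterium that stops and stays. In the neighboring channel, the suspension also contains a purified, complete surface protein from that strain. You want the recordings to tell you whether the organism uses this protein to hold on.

You probably predict fewer stops. But suppose the protein grabs the bacterium as well as the keratinocyte. You have now supplied extra mooring lines, and the camera counts those bacteria too. Such tethering can multiply attachment tenfold in static culture. Its size under flow is something you must measure.

So build a competitor that can hold only the host. Use flow cytometry to check tagged protein on each partner separately, against antibody alone. If both light up, express just the predicted ligand-binding domain. Keep adjusting it until keratinocytes stain and bacteria stay at background. Everything depends on that check.

Now run fragment, complete protein and irrelevant protein in parallel channels, with equal shear and time. Start at 0.1–10 µg/ml, going higher if the fragment needs it to saturate. Divide bacteria per cell by the irrelevant-protein count and call that R. Percent inhibition is 100 × (1 − R).

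An R below one for the fragment, with the complete protein above one, supports tethering and an attachment role. Related proteins may share those sites, so confirm genetically when you can.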